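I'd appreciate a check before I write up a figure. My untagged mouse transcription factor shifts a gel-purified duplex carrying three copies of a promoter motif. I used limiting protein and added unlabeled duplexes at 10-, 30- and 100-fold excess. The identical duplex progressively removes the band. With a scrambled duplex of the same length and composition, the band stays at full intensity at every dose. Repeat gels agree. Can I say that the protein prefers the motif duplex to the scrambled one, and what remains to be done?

Yes, you can say that, and the standard analysis will do. Competition becomes ambiguous when a large excess of both the identical and the unrelated DNA wipes out the shift. Sheer abundance may then be hiding a difference in affinity, and you would need direct measurements on each strand, the duplex and scrambles before calling the protein nonspecific. Your scramble leaves the band intact even at 100-fold excess, so the difference is already in plain view. Your claim also concerns exactly the two duplexes you compared.

Finish the figure in the ordinary way.

1. Subtract the background and calculate the fraction of probe bound in each lane.
2. Divide by the fraction bound without competitor on the same gel, so that replicates are comparable.
3. Plot these values against fold excess for both competitors, showing each replicate beside a representative gel.
4. Give the protein and probe concentrations in the legend.

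Then write that the protein binds the motif duplex in preference to its scrambled control in vitro. That conclusion needs no further binding assay.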